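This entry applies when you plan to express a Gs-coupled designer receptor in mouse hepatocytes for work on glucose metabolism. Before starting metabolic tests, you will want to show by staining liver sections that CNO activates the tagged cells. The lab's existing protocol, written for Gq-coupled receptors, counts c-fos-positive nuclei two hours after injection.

1. Pilot phosphorylated CREB (pCREB) alongside c-fos. In mouse AgRP neurons, a working Gs-DREADD raises pCREB at two hours with no detectable c-fos increase, and liver might do likewise.

2. Compare about three fed, receptor-expressing mice given CNO with three given saline, because fasting can itself raise pCREB. Include known positive tissue to check the stains.

3. Score the percentage of tagged cells stained per mouse, and size the cohort on that difference and spread, since Gq effects may not transfer.

4. Start with pCREB as your preferred marker, and judge the construct by c-fos only if the pilot validates it.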